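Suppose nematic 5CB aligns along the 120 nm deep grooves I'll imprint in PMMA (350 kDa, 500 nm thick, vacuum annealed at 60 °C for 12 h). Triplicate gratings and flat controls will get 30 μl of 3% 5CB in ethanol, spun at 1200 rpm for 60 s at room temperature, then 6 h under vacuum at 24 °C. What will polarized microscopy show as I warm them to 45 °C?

If I follow a 5CB molecule, it starts in ethanol on glassy PMMA. Could that ethanol erase the grooves? It would have to soften tens of nanometres of polymer, but it is a poor solvent for 350 kDa PMMA at room temperature, and most leaves within seconds of spinning. With prompt spinning, I expect the relief to survive.

The molecule then sits in a film I roughly estimate at 100 to 200 nm, thicker in the grooves. It is barely volatile, so six hours under ordinary vacuum mainly removes ethanol. At 24 °C it is nematic, and it readily supercools if the room is slightly colder. Could it disappear into the PMMA during that wait? 5CB can plasticize PMMA, but losing the nematic layer would require penetration through much of a glass some 80 degrees below its transition. Slight surface swelling seems likelier, and birefringence at the start of warming would confirm that the layer remains.

As it warms, the molecule is in a mobile liquid that could retract from the ridges or gather into droplets. That would change the texture, but the material would still clear at much the same temperature.

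So between crossed polarizers I expect the gratings to look faint grey with the grooves at 45° and dark with them parallel to either polarizer. Retardation will be only roughly 20 to 35 nm, so I would use a generous exposure. The flat controls should show irregular domains, schlieren texture or birefringent droplets, with no common extinction direction. At about 33 to 35 °C, dark isotropic patches should appear and spread on both. By 45 °C both should be dark at every stage angle, apart from any weak, persistent birefringence from the grating itself. On cooling, the nematic should return along the grooves, perhaps with patchier coverage.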